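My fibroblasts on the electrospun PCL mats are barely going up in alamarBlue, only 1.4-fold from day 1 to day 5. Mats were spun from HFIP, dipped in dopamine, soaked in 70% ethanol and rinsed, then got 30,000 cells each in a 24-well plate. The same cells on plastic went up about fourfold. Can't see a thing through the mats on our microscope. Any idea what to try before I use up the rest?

First find out whether the cells are really stalling, because polydopamine can distort alamarBlue and porous mats can retain the dye. Sacrifice one mat at day 1 and one at day 5, fix in 4% paraformaldehyde, and stain with DAPI and phalloidin. Put them cell side towards the objective on a coverslip and use fluorescence, which doesn't need light to pass through. Borrow a confocal if the background is bad.

If there are clearly more cells by day 5, blame the assay. Background from the coating can inflate day 1 and flatten the fold change, while dye retention loses signal. Subtract coated cell-free mats treated identically, and read 100 µL of supernatant in a fresh black plate. Incubating already reduced alamarBlue with an offcut will reveal any loss. If interference is large, switch to PicoGreen on lysates, checking recovery with a DNA spike.

If cells are sparse on day 1, suspect seeding, since mats float and suspension runs off onto the plastic. Keep them wet after the ethanol, soak overnight in complete medium and hold them down with sterile rings. Seed in 30 to 50 µL and wait about two hours before topping up, keeping them humid. Move mats to new wells before each reading so cells on the plastic don't count. If they're instead crowded into one patch, spread the inoculum or seed fewer.

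If cells are present but stay rounded, suspect leftover HFIP, ethanol or loose polydopamine. Dry mats under vacuum at room temperature for 48 hours before coating, and wash for a day with several changes afterwards. You can test this by soaking an offcut in medium for 24 hours and feeding that to cells on plastic.

Healthy, spread cells may simply be lagging, which is common on PCL. In that case, follow them to day 10, and try 10 µg/mL fibronectin or 50 µg/mL collagen on a couple of mats before committing the rest. If your dip was overnight, contact with the polydopamine itself may also slow division, which the offcut soak would miss. Results differ between labs, and on PCL the better attachment may outweigh it, so check by comparing counts with a mat coated for just 1 to 2 hours.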